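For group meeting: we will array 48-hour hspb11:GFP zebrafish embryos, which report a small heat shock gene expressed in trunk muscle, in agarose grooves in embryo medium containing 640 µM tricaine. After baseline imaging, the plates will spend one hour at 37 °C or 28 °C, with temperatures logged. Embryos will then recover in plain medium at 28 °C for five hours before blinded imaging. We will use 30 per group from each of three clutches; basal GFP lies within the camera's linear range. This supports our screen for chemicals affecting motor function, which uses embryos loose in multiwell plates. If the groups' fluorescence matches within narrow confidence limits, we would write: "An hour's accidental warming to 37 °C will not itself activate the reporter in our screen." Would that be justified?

Let's see what matching fluorescence would tell us. The temperature logs should expose inadequate warming, provided they reflect the medium. Five hours gives GFP reasonable time to be made and mature, and its stability should preserve a brief response. Basal signal is in the linear range, so a rise should show, and narrow limits across three clutches would deal with noise.

So I'd believe the result for these embryos. But your sentence is about embryos loose in wells, and these spend the warm hour in grooves under 640 µM tricaine. That's about 170 mg/L, a full anaesthetic dose, which blocks the nerve activity that drives contraction. Could that matter to this reporter? It's a stress gene in trunk muscle, and you're using it to screen for altered motor function, so muscle activity is a plausible input. Warming could activate it directly, but it could also make embryos move more, adding calcium load and mechanical stress to warm muscle.

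Tricaine would suppress that second route. Having it in both groups doesn't help, because neither can then respond to temperature by moving. And washing it out for recovery restores movement only once the heat has gone. I don't know that warming would induce the reporter through activity, but your groups could match very closely even if it does.

Could we just omit the tricaine and keep the grooves? They might still restrict movement, and baseline imaging isn't essential if you randomize within clutches, so it's simpler to use the screening format itself.

As designed, then, the sentence wouldn't be justified. Run the 37 °C and 28 °C hour with unanaesthetized embryos loose in the screen's plates and medium, keep the five-hour recovery, and use tricaine only for final imaging. If those groups match within narrow limits, you can write it.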